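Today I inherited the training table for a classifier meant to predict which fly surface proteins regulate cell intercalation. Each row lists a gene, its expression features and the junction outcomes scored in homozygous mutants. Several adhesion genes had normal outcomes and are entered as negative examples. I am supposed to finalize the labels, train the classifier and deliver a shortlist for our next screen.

These scores come from animals in which every cell lost the gene together. For adhesion proteins, that can preserve the balance among competing junctions, even when loss from selected cells would stop intercalation. My negatives may therefore include real regulators, and the classifier could learn to reject their relatives.

I will relabel those rows as unresolved and leave them out of training until we have small, marked clones of the same alleles. The records must give genotypes for both the rearranging cells and those enclosing them. Above all, I need separate classes for mutants losing contact, gaining contact and surrounding the cluster, split by one or both of each pair. Pooled clone scores could give me false negatives again.

For each class, I will take defective clusters over clusters scored after wild-type completion, and compare with internal wild-type clusters and homozygotes. Excess failure in mixed clusters earns the label "sensitive to imposed differences." Only normal, well-sampled classes earn a negative. Evidence for this effect is narrow, so I cannot guess how many labels will change.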